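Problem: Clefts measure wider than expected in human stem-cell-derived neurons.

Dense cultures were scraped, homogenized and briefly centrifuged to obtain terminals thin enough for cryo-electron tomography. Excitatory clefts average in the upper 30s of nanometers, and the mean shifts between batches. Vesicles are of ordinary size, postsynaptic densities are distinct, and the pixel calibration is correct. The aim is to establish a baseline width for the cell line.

Likely cause: The average may include synaptosomes whose postsynaptic side is just an open membrane fragment. Their clefts can reach about 40 nm where intact ones would be a little over 30 nm. Terminals with an enclosed postsynaptic compartment usually remain close to intact spacing. Selecting for healthy vesicles or densities will not separate the two.

Remedy:

1. Inspect the entire postsynaptic outline, slice by slice. Record it as sealed if it closes, open if it has free edges, and uncertain if you cannot tell.
2. Recalculate the width for each category in each batch. A consistent excess in open over sealed junctions supports this diagnosis, especially if the widest batches contain the most open ones.
3. Compare sealed junctions with undisrupted synapses from the same line, keeping landmarks constant.
4. Base the reference width on intact synapses, or on sealed junctions that agree with them.

If both categories remain wide, review the buffer, cell source and measurement settings. The effect is not established for human neurons and may be absent in terminals returned to physiological saline, so do not subtract a fixed correction.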